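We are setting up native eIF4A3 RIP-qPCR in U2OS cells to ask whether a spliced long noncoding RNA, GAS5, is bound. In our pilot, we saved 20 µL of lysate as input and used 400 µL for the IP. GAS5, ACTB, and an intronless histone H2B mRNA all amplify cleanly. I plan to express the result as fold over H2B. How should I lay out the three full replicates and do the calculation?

The most important addition is a second 400 µL IP from each lysate, using the same quantity of isotype-matched IgG. GAS5 in that tube is the background for GAS5. Histone mRNAs can bind eIF4A3 despite lacking introns, so even twofold binding of H2B would halve your apparent enrichment.

Run every primer pair on input and both eluates. Keep H2B, plus a non-histone intronless mRNA, as comparisons that may bind weakly, and include no-RT reactions.

With your volumes, percent input is 5 × 2^(Cq_input − Cq_IP). Enrichment is the eIF4A3 value divided by the IgG value for that primer pair. Give both values and test the log ratios across replicates. Should IgG be too low to quantify, insert the assay's quantification limit and state the enrichment as "at least" that figure.

Then repeat after a knockdown verified by western blot, using the knockdown's own input. Real GAS5 binding should decline. Labs disagree about individual intronless RNAs, and the bias could be negligible in your protocol. H2B qualifies as a negative only if it resembles IgG and is unmoved by knockdown.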